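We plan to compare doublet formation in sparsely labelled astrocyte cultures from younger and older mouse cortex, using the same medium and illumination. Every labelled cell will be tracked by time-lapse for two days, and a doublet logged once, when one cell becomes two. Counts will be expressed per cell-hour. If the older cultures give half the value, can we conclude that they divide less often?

Best answer: Most people would worry about unequal cell numbers, but your cell-hour denominator handles that.

Doublet counting does resemble a riskier practice, inferring traffic from whatever is currently present. A tagged protein can enter plant peroxisomes efficiently yet look scarce there, possibly through rapid removal. In fixed mouse cortex, doublets stay around 20% of labelled astrocytes at postnatal days 4, 7 and 21 while division dwindles, apparently because later sisters linger together.

That distortion needs residence time to affect the count. You log each pair once, at birth, so it contributes one event whether it separates immediately or never.

So yes, the older cells would be dividing about half as often under your culture conditions. Compare the rates across independent preparations and report the ratio with its confidence interval, as planned.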